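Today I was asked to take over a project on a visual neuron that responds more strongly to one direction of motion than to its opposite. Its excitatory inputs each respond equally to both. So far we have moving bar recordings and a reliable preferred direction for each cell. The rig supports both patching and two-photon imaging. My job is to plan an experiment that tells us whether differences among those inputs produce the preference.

My first instinct is to patch the cell, play bar noise and look for a tilted space-time map. But what would an upright map tell me? It would only argue against a timing gradient. Inputs with identical kinetics could give almost as much selectivity through their sizes, orientations or surrounds, and summation would hide those features. Mapping single inputs has to be my main experiment.

I will image glutamate across the dendrites, keeping regions small so that merged terminals do not masquerade as wide fields. I will show independent black and white bars perpendicular to the preferred axis, then at other angles, until both halves of the data agree. From each input's onset-triggered average, I need the central time course, the width at half maximum, the elongation and the surround. Each gets regressed on position, allowing for cell and animal.

Since the case for spatial mechanisms is theoretical, I must see whether my summed fits predict withheld motion responses. Then I can make one property uniform at a time and see how much tuning goes. Inhibition will remain an open question.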